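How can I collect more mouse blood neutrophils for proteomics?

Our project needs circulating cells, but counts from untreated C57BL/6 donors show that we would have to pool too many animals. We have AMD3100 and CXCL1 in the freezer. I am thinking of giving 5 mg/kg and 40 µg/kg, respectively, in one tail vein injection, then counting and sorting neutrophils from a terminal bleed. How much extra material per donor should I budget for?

Best answer: Change the injection plan before budgeting cells. Those doses are tolerated individually, but delivered together they can kill healthy mice quickly. Use separate syringes, give AMD3100, wait 20 minutes, and only then give intravenous CXCL1. That schedule has been tolerated, whereas shorter gaps and the opposite order have no such support.

The warning rests on limited evidence, mostly from irradiated marrow recipients, and experience elsewhere is mixed. Your donors' risk is unknown, so try the delayed schedule in a few first. Agree on humane endpoints, observe continuously after CXCL1, and stop to review dose, route and interval if you see distress.

Budget for roughly 10 to 14 times the resting blood count, before sorting losses. Either drug alone gives around eightfold, so adding the second at best about doubles your material. Choose the harvest time from small pilot bleeds before dosing and at one, two and three hours after CXCL1.

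Since you only need mobilized cells, also consider KRH3955 at 2.5 mg/kg intravenously, which works without CXCL1.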